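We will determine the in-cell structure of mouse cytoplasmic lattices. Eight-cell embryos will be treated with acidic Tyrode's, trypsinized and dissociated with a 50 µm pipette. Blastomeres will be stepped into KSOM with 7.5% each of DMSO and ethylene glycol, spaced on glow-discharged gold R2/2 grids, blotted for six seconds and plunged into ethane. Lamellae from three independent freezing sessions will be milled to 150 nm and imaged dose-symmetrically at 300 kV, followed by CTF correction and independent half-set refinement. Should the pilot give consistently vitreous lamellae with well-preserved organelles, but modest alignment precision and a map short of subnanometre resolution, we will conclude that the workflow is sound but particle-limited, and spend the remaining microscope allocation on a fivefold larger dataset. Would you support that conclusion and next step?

A fivefold larger dataset will pay off only if particle number is what holds the map back, so it is worth asking what else could produce that pilot. Acidic Tyrode's and trypsin act mainly on the zona and cell surface, and brief exposure is unlikely to remodel internal lattices. Pipetting and blotting can deform blastomeres, but well-preserved organelles argue against serious injury. Milling damages both lamella faces, although 150 nm should leave a useful interior.

The cryoprotectants are harder to clear. DMSO and ethylene glycol enter the cell, so at 15% combined they become part of the background against which the protein is imaged. They raise the solvent's density and electron scattering, narrowing an already small contrast difference, and organic additives can also encourage bubbling under the beam. Membranes could still look excellent, and the ice would be reliably vitreous, while each lattice subvolume carries less signal for alignment. Osmotic stress or DMSO's effects on protein assemblies might add structural variability too, although stepwise loading reduces the osmotic concern.

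Modest alignment precision is therefore a warning. More particles reduce noise and improve the reference, but they do not restore contrast to individual subvolumes. If those remain poorly aligned, fine detail stays blurred and the extra data may buy little. Independent half-sets guard against overfitting without identifying the cause. Equally, simply omitting cryoprotectant could leave cells this large full of crystalline ice.

I would not yet support the conclusion. I am confident that the pilot would not establish it, though less sure that cryoprotectant is the dominant limit. Take two precautions before committing the allocation. First, refine increasing subsets of the pilot particles and see whether the resolution trend plausibly reaches subnanometre at five times the count. Second, freeze a small series with less cryoprotectant, comparing vitrification, contrast and alignment at matched thickness, dose and particle number. Then scale up the best condition that still vitrifies, provided its trend supports your target.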